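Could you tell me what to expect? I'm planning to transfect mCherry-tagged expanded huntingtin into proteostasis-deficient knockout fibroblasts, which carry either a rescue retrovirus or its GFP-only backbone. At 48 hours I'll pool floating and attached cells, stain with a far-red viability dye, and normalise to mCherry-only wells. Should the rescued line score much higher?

Most people would worry about losing dead cells with the medium, but you're collecting the floaters. What catches my eye is that the comparison wells get an active manipulation of their own. Any response they share with the test wells vanishes in the correction. Immune cells in a supposedly uniform attractant, for instance, can drift outward through a collagen droplet, possibly because binding leaves a gradient. Subtracting that drift makes directed migration look weaker.

Here, death in the mCherry wells would lower the knockout's denominator and flatter its score. The lines could look alike even with excellent rescue.

A fluorescent protein alone can kill proteostasis-deficient cells carrying a GFP vector, even when the untransduced knockout tolerates it. That rests on one gene, so measure it in yours. Give each line wells with reagent but no DNA, add non-expanded huntingtin, and include wild-type and untransduced knockout cells if you can. Express all three constructs relative to each line's reagent-only viability. Unless mCherry stays close to one everywhere, keep that denominator and show the control values beside your main result.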